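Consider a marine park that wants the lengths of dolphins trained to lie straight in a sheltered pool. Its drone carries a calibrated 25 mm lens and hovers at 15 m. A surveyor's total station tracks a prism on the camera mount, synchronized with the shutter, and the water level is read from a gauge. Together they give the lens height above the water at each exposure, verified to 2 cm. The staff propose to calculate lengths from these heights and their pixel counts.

Low flight harms precision when height error is a substantial fraction of height. A laser over water may effectively err by 0.3–0.4 m, which favours flying at 40–50 m with this lens. Here, height is verified to 2 cm, contributing only about 0.1% to length, so climbing would lose detail with almost no scale error to remove. The staff should proceed at 15 m. They should select straight, clearly visible animals, calculate length as pixel count × pixel pitch × height / focal length, and average over separate hovers.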